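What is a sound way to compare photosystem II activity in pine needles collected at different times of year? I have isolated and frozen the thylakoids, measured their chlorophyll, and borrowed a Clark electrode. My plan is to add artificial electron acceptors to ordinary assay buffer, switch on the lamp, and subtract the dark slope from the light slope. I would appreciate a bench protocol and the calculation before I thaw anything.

Best answer: Make one major change, which is to remove the oxygen with nitrogen both before and immediately after adding your sample.

Pine thylakoids consume oxygen when lit, apparently around photosystem I. Artificial acceptors do not stop this, and your dark slope will not contain it. In air, a summer trace may turn downward within the minute, while an early-spring trace may fall despite active photosystem II. Uptake is stronger after cold acclimation, so you would overstate the seasonal loss.

Handle every sample in the same way.

1. Calibrate at 10–12 °C. Add 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Thawed thylakoids need no uncoupler.
2. Close the chamber and feed in nitrogen through a needle until the reading is zero.
3. In darkness, add thylakoids containing 50 µg of chlorophyll. They bring oxygen along, so keep the gas flowing until zero returns, usually in 8–10 seconds.
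4. Shut off the gas, seal with no bubbles, and illuminate straight away for 60 seconds.
5. Select an early straight segment, because accumulating oxygen lets uptake resume. Calculate µmol O₂ per mg chlorophyll per hour as drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). Give the 60-second yield too, and label both as net.
6. Repeat with matched aliquots in air. Lower or reversed traces show that oxygen was interfering.

That last check matters because the approach rests on a small amount of Scots pine work, and your material may differ. Also, do not be surprised if a control with 25 µM DCMU slopes downward in air. The inhibitor stops water oxidation, but uptake can continue.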